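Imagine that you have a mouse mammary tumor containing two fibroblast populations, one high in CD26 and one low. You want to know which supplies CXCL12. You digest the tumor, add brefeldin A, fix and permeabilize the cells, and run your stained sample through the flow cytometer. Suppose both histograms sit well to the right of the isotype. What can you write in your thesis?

Most people would write that both populations make CXCL12, forgetting that opening a cell does not hide its outside. CXCL12 clings to receptors and heparan sulfate, and your antibody finds it there just as it does in the secretory pathway. Brefeldin A stops new protein leaving but does nothing to clear what has already landed. Your isotype cannot help either, since this is real CXCL12. More than half of a population's brightness can be borrowed.

So how do we do it properly? Start with brefeldin A in the digestion mix, and keep it there through incubation, about four hours in all.

Now comes the part to remember. Make two tubes from every tumor. In the first, stain cold, intact cells, and only then fix and permeabilize. Call that S, for surface. In the second, permeabilize before staining. Call that T, for total. Hold the antibody, concentration and voltages constant, and subtract each tube's own background from each population's median.

T minus S estimates what is inside, and S divided by T estimates the share outside. Fixation affects staining, so these are rough guides, not a validated correction. Check them by blocking the surface with the same clone, unlabeled, before staining the interior.

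Compare your populations on the internal value. Then, because cells can swallow chemokine, look for the transcript by sorted-cell qPCR, single-cell sequencing or in situ hybridization. When both agree, you have a producer. A coated cell with little RNA is probably capturing, though it might make some, and you have not identified its supplier. Look at tumor cells and endothelium before announcing the main source.

We know little about how widely this happens, so measure S yourself. If it is negligible, you can relax. If you never measured it, write that both populations stained positive and that your assay cannot tell newly made from surface-bound protein.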